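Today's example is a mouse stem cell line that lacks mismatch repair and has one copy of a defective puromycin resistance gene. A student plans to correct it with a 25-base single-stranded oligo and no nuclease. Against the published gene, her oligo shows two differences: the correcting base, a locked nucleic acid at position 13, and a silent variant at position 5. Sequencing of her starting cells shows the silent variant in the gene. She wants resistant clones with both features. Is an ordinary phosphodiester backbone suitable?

When would we worry about position 5? We worry when the oligo has to deliver a new base there. After annealing, an endonuclease appears to remove the first six to eight nucleotides, so the central edit often enters the genome without its outer companion. In that case we put three phosphorothioate linkages immediately 3′ of the outer change.

Now compare her oligo with the cells she will actually transfect. Their only copy of the gene already has the silent variant. Position 5 is therefore a perfectly matched base, and she is making just one change. If that end of the oligo survives, the clone has the variant. If it is cut away, the cell fills in the stretch by copying its own template, and the clone still has the variant.

So yes, she should order the ordinary backbone with its central locked base. She transfects, selects with puromycin and sequences a few colonies to confirm the correction, as for any single substitution. Protecting the arm would rescue nothing here.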